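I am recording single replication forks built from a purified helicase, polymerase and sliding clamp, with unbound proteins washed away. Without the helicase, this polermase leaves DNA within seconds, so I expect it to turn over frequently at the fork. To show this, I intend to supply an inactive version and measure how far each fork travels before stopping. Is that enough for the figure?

A quick figure could claim turnover that never happens. The helicase may hold your polymerase for minutes, and inactive copies may stabilize the helicase, making runs longer. Compare washed forks against forks given equal concentrations of active or inactive, exonuclease-free enzyme. If both additions lengthen uninterrupted runs alike, suspect stabilization that needs no catalysis. If inactive enzyme gives shorter runs than active enzyme, exchange is likely. To call it displacement, also require shortening relative to washed forks, because replacement after spontaneous departure cannot cause that. Limit your conclusion to the concentrations tested.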